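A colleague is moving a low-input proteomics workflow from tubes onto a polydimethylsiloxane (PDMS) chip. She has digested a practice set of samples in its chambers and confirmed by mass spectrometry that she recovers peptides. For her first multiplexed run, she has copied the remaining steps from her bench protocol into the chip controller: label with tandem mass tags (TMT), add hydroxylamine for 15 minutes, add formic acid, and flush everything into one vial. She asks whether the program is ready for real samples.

Replace the hydroxylamine with Tris, and lengthen the quench to one hour. Her sequence is sound in tubes, but inside PDMS, hydroxylamine followed by formic acid can produce bubbles and darken the channels. Bubbles can displace sample and block flow, and the darkening suggests polymer damage. Tris consumes leftover TMT through its primary amine and avoids the problem, even with triethylammonium bicarbonate (TEAB) buffer present.

The revised run should begin with a one-hour coating of 0.01% dodecyl maltoside, followed by rinsing and drying. Albumin is a poor substitute because it competes for the tag. She should digest without protease inhibitors, which hinder cleavage, and then label for one hour with TMT freshly prepared in 10% acetonitrile and 100 mM TEAB. Neat acetonitrile would escape through the polymer.

For the quench, she should add 200 mM Tris at pH 8, using one third of the reaction volume to reach 50 mM, and shake for the full hour. Her 15-minute setting is too short because mixing alone can take 20 minutes. An equal volume of 10% formic acid then brings the mixture to 5%. With acid-cleavable surfactant, she should allow 55 minutes at 40 °C, though other samples may need less. Pooling and C18 desalting follow. Each reactor must hold about 2.7 times the labeling volume.

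Before committing samples, she should photograph a blank chip after every addition. Acidified chambers should look as clear as labeled ones. If they do not, omitting the quencher and TEAB in turn will help locate the cause. An unlabeled peptide added after the quench should stay untagged, and otherwise she needs more time or more Tris. She should also search with TMT as a variable modification and count fully labeled matches separately.

These checks matter because the incompatibility is a qualitative finding from one platform, and its mechanism is unproven.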